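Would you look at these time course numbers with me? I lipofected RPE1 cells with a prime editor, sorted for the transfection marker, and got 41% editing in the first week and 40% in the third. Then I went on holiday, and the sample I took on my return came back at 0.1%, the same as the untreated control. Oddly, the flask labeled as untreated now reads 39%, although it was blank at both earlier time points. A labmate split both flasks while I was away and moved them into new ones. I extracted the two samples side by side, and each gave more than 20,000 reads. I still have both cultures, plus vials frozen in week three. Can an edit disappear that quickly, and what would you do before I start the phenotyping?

The flasks were almost certainly swapped during the split, or the samples during extraction. A stable edit wouldn't vanish that quickly, and your 40% has turned up nearly intact in the control.

1. Take fresh cells from both flasks, extract them separately and genotype. Sanger is enough to distinguish 40% from zero.
2. If the "untreated" flask is still edited, the cultures were swapped. If the labels now match, the mix-up was in the tubes, indexes or sample sheet.
3. Thaw the week-three vials now and confirm their genotypes. If the flasks were swapped or the results look mixed, phenotype from these, since their history is certain.

STR profiling won't help because both are RPE1. In future, split one culture at a time and save a pellet from each phenotyping experiment for genotyping.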